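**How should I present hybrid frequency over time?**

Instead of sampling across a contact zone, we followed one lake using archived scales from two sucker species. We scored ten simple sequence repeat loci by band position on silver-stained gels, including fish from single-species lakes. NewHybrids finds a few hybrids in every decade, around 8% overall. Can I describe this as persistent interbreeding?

Not yet, because a steady error rate would draw the same graph. Gels measure length, and different species can independently evolve bands that run together. Ten such loci may yield false hybrids on the order of one fish in ten, although this has not been widely measured.

Put simulated pure fish, built from your single-species samples, through the identical analysis. Your 8% must stand clear of their misassignment rate and its uncertainty. Reanalyze each decade alone, with and without references, and compare individuals in Structure (K = 2). Ideally, verify flagged fish with thousands of SNPs.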